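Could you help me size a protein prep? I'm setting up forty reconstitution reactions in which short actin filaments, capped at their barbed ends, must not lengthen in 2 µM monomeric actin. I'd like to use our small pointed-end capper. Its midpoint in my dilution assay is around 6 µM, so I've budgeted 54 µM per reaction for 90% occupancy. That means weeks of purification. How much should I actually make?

Spend a little of your current stock before scaling up. Your 6 µM describes slowing subunit loss, but these reactions require blocking addition. That can take a hundredfold less protein or better. Only one family has provided evidence for this, in vitro, so check yours as follows.

1. Prepare threefold dilutions from about 20 µM down to 1 nM, plus a blank and a tropomodulin reference series. The nanomolar points matter most, since everything near 6 µM may lie on the plateau.
2. Incubate each with seeds made from 0.8 µM F-actin and 8 nM capping protein. Start growth with 2 µM monomers (8% pyrene-labeled) in polymerization buffer.
3. Express initial slopes as fractions of the blank. Fit r = 1 − A·c/(K + c) against concentration c to obtain midpoint K and maximal inhibition A.
4. Choose your required fractional inhibition f and calculate c = f·K/(A − f). If A does not exceed f, no dose will suffice.
5. Confirm that this dose does not nucleate filaments, because new barbed ends would grow.

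Multiply that concentration by your combined reaction volume and allow for handling losses.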